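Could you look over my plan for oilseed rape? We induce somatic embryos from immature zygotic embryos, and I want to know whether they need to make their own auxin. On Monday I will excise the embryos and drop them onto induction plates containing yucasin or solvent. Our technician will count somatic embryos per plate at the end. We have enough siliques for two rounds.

Your embryos would meet yucasin immediately after excision. In Arabidopsis, that can kill every explant, giving a zero that mimics an auxin requirement even beside healthy controls. This rests on one laboratory's observation and may not hold for rape, so make your first round a pilot. Compare immediate exposure with exposure after one day on inhibitor-free induction medium, using several doses and identically handled solvent controls. Score survival and growth separately from embryo number. For round two, use a schedule and dose that leave explants alive, and interpret zeros only from living tissue.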